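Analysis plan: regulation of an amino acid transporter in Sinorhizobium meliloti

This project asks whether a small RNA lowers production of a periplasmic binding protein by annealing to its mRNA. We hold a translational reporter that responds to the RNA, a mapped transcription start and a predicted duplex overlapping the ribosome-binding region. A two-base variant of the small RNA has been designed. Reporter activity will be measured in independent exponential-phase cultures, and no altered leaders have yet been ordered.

**Site search.** We will list all plausible partners of the mutated segment before ordering DNA. One segment can recognize two places in a message, and its mutation then disrupts both. Restoring only the favored duplex could therefore make us reject a true interaction. We will search the complete leader and early coding region with a 10–15 nucleotide window around the mutation, with wobble permitted. A second run with the leading hit masked, and a manual inspection, will follow. Neither a weak score nor distance from the ribosome-binding region will disqualify a match.

**Constructs.** Each duplex will be diagrammed to identify the positions opposite the mutation. Substitutions will restore complementarity and retain the Shine-Dalgarno core, initiation codon and predicted fold. Two candidates will require two single-site reporters and a combined reporter with four substitutions.

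**Outcome.** Every reporter, including the unmodified one, will be measured with empty vector, native RNA and variant RNA. Fold repression will be that reporter's empty-vector activity divided by its activity with the RNA, which accounts for shifts in basal expression.

**Decision rules.** We will judge the panel as a whole.

- If the combined reporter alone responds well to the variant and escapes the native RNA, we will conclude that both sites contribute.
- If both single-site reporters respond to both RNAs, we will infer probable redundancy.
- If one single-site reporter switches cleanly, pairing will be accepted without more constructs.
- Failed rescue at one site will remain inconclusive until the other candidates are tested. Continued repression by native RNA will not eliminate that site.
- If rescue fails and no further site exists, or combined repair fails too, we will examine misfolding, prediction error and indirect regulation.

**Confirmation and limits.** Gel shifts will compare both small RNAs on the combined mutant leader. We will not claim that two molecules bind at once without stoichiometry data. Precedent for joint compensation is limited to one RNA pair, so we will test the requirement without assuming it.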